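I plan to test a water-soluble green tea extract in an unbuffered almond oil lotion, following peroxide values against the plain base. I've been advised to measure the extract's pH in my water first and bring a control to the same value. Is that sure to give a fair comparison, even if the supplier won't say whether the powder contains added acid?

Matching removes starting pH as a difference whether the acid is native or added. It doesn't guarantee that catechins explain all the remaining benefit.

In milk-free margarine, a commercial green tea extract at about 0.2% pulls the water phase from nearly pH 8 to just over 4, despite catechins being barely acidic. Your powder and lotion need their own number. Dissolve the powder at its working concentration in your lotion's water phase, read the pH against that phase alone, and make an extract-free lotion adjusted to the extract's value as your comparator.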